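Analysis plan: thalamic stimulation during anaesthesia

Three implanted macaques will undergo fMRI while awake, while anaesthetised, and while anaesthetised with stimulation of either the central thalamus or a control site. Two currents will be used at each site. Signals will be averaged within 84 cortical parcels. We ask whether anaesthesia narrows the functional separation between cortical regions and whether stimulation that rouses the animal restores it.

**Primary outcome.** We will calculate each run's first diffusion map gradient and subtract its minimum from its maximum, using a cosine kernel, 10% row density and alpha 0.5.

**Planned variation.** Cosine and normalized angle will each be crossed with densities of 10%, 50% and 90%. The conventional pairing, normalized angle at 10%, is insufficient by itself because it can overlook both narrowing and restoration in an atlas this coarse. Alpha has little influence and will stay constant.

**Quality control.** Disconnected affinity graphs produce eigenvalues at or near one, inflating range under λ/(1−λ) scaling. Any fragmentation will trigger a density increase for the entire dataset.

**Inference.** Contrasts will use matching settings and account for repeated runs within animals. All six standardized effects per contrast will be reported, whatever their p-values. Because our kernel preference rests on limited evidence, we will check for consistent directions and for reversal specific to the arousing site.

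**Secondary outcomes.** We will examine second-gradient range and dispersion, the summed squared distance of parcels from their centroid across three gradients.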